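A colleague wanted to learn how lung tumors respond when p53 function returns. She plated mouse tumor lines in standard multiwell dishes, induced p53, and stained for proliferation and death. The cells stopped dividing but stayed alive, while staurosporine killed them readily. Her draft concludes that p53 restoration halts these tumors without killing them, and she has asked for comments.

Repeat the death measurement with cells embedded in Matrigel, keeping monolayers for comparison. Lung tumor cells that only arrest on plastic can also undergo apoptosis in 3D and in mice, so the draft may mislead. Staurosporine shows that death is detectable, but cannot show that the dish allows p53 to cause it.

Stain the gels intact at 72 hours, and report apoptosis if both the dead fraction and cleaved caspase-3 rise over matching vehicle controls. Not every lab sees this difference, so check several independent lines and present both formats, labeled.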